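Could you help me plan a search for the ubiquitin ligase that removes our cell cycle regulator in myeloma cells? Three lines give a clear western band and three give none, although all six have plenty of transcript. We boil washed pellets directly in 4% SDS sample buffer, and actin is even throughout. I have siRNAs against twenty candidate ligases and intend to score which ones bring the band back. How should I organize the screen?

First, blot all six lines lysed with and without 300 mM NaCl in the sample buffer. Even 4% SDS can underreport a protein, and actin says nothing about your target's recovery. A real hit could raise the protein severalfold and still leave a blank lane.

Make the salted buffer by replacing 0.6 mL of water per 10 mL with 5 M NaCl. Lyse equal pellets at 50 µL per million cells, sonicate and heat identically, and compare equal cell equivalents on one membrane. Support for salt is qualitative and limited to RGC-32, so let your own blot decide. If it reproducibly improves the band, confirm identity by knockdown and adopt it throughout. Otherwise, keep your buffer and call the protein undetectable under these conditions.

If protein remains low relative to mRNA, try proteasome inhibition and a cycloheximide chase in the chosen buffer, with MYC as a control, stopping before cells die. Rapid, proteasome-dependent turnover would justify your screen. Scarce, stable protein that fails to accumulate points toward reduced translation instead.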